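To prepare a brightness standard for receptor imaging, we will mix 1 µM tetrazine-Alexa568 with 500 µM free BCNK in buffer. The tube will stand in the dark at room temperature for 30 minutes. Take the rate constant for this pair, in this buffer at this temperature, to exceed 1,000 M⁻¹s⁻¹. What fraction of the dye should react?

This prediction rests on a constant measured beforehand, and constants can fail when the surroundings change. Gene vectors with the BaEV coat, titred on ordinary cells, deliver far less than predicted to human cells lacking their better receptor. Likewise, BCNK on live cells can reach only about 20% labeling when solution rates promise half or more. Findings differ among labs, so cell yields need checking.

Such a failure requires leaving the conditions of calibration. Here both partners are dissolved, just as they were when the constant was determined, so the usual equation holds.

1. Multiply the constant by the BCNK concentration, obtaining over 0.5 s⁻¹ and a half-time under 1.4 seconds.
2. Expect essentially complete reaction at 30 minutes.
3. Dilute the product and measure its brightness by fluorescence correlation spectroscopy.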